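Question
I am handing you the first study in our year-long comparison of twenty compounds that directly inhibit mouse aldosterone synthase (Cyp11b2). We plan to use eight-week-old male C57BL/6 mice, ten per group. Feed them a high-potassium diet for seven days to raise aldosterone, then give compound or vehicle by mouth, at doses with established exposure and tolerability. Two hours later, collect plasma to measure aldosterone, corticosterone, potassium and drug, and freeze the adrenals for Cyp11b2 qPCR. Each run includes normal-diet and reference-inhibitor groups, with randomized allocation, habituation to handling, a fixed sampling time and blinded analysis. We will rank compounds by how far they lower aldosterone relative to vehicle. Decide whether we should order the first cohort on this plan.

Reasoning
I want the fall in aldosterone to reflect inhibition of the enzyme, so I need to consider what else each step does to these mice.

The potassium diet raises aldosterone, but it also makes the animals depend on that hormone to excrete the load. Blocking synthesis could raise plasma potassium, which would stimulate the adrenal and might make the best compounds look weaker. With repeated dosing, that would worry me. Here there is one dose and a two-hour wait. I know from general physiology that aldosterone clears within tens of minutes, whereas its renal effects fade more slowly and new enzyme takes hours to accumulate. The fall should therefore precede most compensation, and potassium is being measured anyway.

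Oral dosing and blood collection are stressors, and ACTH raises both aldosterone and corticosterone. However, vehicle animals share the procedure, the mice are habituated, and sampling time is fixed. I expect some scatter from this, but no consistent advantage for any compound.

Could the compounds also inhibit the closely related Cyp11b1? They could, and corticosterone gives me a view of substantial inhibition there. Accumulating precursors might also register in a poorly selective aldosterone assay, but that is a matter of ordinary assay choice, and the reference inhibitor will show whether deep suppression is measurable. Nothing stated points to a problem.

The qPCR could mislead if I treated it as a measure of efficacy, because a direct inhibitor need not lower the transcript at all. But the ranking uses the hormone. Similarly, a single time point mixes potency with absorption, yet exposure is established and plasma drug is measured. The result will be a ranking of acute suppression at these doses, which is what the plan seeks. Drift over the year is covered by each run's vehicle and reference groups, while the normal-diet group confirms induction.

I am fairly confident that the design will separate strong inhibitors from weak ones, even if close neighbours tie. I would order the first cohort on this plan, unchanged.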